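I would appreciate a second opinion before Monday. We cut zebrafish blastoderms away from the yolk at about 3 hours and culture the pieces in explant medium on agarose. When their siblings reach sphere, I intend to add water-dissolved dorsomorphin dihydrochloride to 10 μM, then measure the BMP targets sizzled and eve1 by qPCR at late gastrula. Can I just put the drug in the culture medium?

Yes, you can. The concern with this salt arises when whole embryos are dosed inside their chorions. On limited evidence, 10 μM from late blastula then dorsalizes much less, probably because less drug reaches the cells. Your blastoderms have been cut off the yolk and lie directly in the medium, so no chorion surrounds them and ordinary bath treatment is appropriate.

Let the pieces heal, discard any that are falling apart, and divide each clutch's explants between two dishes. For treatment, mix 5 μL of 10 mM stock into 5 mL of your usual medium. Add the same volume of water to the control medium. Keep the agarose layer shallow, or soak it in the matching solution beforehand, and carry over as little liquid as possible.

Culture both dishes at 28°C away from light, and harvest them together when whole siblings reach about 85% epiboly. Normalize to stable reference genes and use separate clutches as your replicates. Lower sizzled and eve1 expression would be consistent with reduced BMP signalling.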